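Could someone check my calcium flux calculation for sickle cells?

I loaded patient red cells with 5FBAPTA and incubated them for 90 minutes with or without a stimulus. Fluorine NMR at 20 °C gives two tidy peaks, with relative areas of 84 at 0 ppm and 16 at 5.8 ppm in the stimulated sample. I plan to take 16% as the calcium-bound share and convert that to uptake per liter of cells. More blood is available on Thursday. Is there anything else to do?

Your 16% is probably too low, and the flux would be too. Red cells hold another calcium-carrying form of the chelator, apparently stuck to hemoglobin, whose signal disappears into the baseline at 20 °C. If it were half the size of your bound peak, the true share would be 24/108, or 22%.

On Thursday, use carbon monoxide to make the hemoglobin diamagnetic for NMR. After incubation, wash in calcium-free saline to remove leaked chelator and external calcium, then freeze and thaw. Most importantly, record relaxed spectra at 37 °C and count the broad peak near 7.3 ppm as calcium-bound. Don't let automatic baseline correction erase it.

Call that area P, your 5.8 ppm area B and the free area F. Chelated calcium is (B + P)/(F + B + P) times total chelator, which you measure by spiking with its potassium salt. Subtract the time-zero value, divide by 1.5 hours and compare with the unstimulated cells.

The size of P is not well established, so measure your own. Meanwhile, label 16% a probable lower bound.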